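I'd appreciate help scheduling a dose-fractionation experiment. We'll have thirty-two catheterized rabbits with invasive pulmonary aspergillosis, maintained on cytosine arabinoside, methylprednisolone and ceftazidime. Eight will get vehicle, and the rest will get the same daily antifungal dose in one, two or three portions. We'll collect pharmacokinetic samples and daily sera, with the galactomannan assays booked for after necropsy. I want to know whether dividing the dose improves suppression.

Book two earlier assay runs. In this model, some rabbits have an index above 3 before inoculation and stay flat, telling you nothing about dosing frequency. The rate is poorly documented, but it can reach about a third, which would leave five or six usable animals per group.

1. Run sera on arrival, and repeat positives during acclimatization.
2. Run sera again after preparation. What produces these likely false positives is still unclear, and preparation itself might be responsible.
3. Read the results before allocation. Remove rabbits above 3 and retest weaker positives.
4. Try screened reserves for persistent arrival positives, and check the supplier and feed. This takes extra animals, with no assurance of avoiding losses. For later conversions, examine drugs, fluids and feed before preparing substitutes.

Should a high baseline come to light after inoculation, drop that rabbit's galactomannan, keep its pharmacokinetics, and report exclusions by regimen. Subtracting the baseline would falsely credit its regimen with complete suppression.

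Keep your post-necropsy booking for the daily sera, and make a negative baseline the condition for inoculation.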